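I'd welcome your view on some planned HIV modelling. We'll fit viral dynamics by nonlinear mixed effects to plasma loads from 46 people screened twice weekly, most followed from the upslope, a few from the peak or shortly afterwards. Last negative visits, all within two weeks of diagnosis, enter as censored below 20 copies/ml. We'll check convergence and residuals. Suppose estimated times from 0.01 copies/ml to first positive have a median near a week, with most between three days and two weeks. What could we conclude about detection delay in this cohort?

Let's draw log viral load against time, with the detection limit at 20 copies/ml and our starting level 3.3 logs below it. At a rough growth rate of half a log to 0.7 logs per day, crossing that gap takes five to seven days. Twice-weekly screening adds about two days on average. A median near a week is therefore plausible, though it implies fairly brisk growth.

Now we mark the people first seen at or after the peak. Their data say little about their own upslope, so the model borrows from everyone else and pulls their estimates towards typical behaviour. To move the median much, they would have to be numerous, or the remaining upslopes poorly measured. Here they are few, most people supply rising loads, and the censored negatives constrain when each curve crossed 20 copies/ml. They could affect the tails, but should barely shift the centre.

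Next we dash the line below the detection limit, because that part is extrapolated and residuals cannot check it. Changing the starting level tenfold moves the estimates by roughly one and a half to two days. Early growth would have to be half as fast as the measured upslope to add another five to seven days. Any lag in local tissue before systemic growth also falls outside our interval. That would matter for dating exposure, but we have explicitly defined our clock as starting at 0.01 copies/ml.

So we can conclude that, under the fitted growth model, this intensively screened cohort was typically detected about a week after virus reached that notional level, with most estimates between three days and two weeks. We should treat the shortest estimates and those for late-observed participants as less secure. The interval includes both growth to detectability and the wait for a visit, so it applies to this assay and screening schedule, and time since exposure could be longer.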